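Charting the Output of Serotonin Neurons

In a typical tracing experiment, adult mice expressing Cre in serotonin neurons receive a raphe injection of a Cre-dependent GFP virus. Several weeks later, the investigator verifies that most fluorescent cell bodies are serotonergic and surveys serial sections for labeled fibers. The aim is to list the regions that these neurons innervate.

Each region needs its own proof of axon identity. Viral reporters, including FLEX constructs, can leak into neighboring cell types, so up to about a tenth of labeled ascending axons may be non-serotonergic despite a largely specific injection. The proportion is poorly established for FLEX and should be checked in each preparation. Immunolabel every terminal field for GFP, serotonin and the serotonin transporter. List a region only if either serotonergic marker follows the GFP fibers through adjacent confocal planes, and record the remaining fibers separately as unconfirmed.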